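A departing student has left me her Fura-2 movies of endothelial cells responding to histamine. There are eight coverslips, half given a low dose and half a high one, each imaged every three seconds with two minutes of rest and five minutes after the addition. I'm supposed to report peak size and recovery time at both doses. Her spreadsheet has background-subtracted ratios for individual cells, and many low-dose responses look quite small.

My instinct is to subtract each resting average and start fitting, but that assumes the ratio holds still. It won't if one wavelength dims faster than the other. Even 0.0005 ratio units per second adds up to 0.15 over five minutes, which could swamp a small response. A falling ratio would shorten my recovery times, and a rising one would stretch them.

Where can I measure that trend? Only the two minutes before histamine will serve. The closing frames are tempting, but sustained calcium entry may keep them high, and I'd be subtracting biology.

For each coverslip, then, I'll average the cells and fit D(t) = a·exp(−bt) to those two minutes, if they're quiet, with either sign allowed for b. Extending it across the movie gives me Rc(t) = R(t)·D(0)/D(t) for every cell. After that I can subtract the corrected resting level, take the peak A at tp and fit A·exp[−(t − tp)/τ].

I'll check that nonresponders have no remaining slope. If nudging b within its error changes the low-dose τ values much, I'll report them as uncertain.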